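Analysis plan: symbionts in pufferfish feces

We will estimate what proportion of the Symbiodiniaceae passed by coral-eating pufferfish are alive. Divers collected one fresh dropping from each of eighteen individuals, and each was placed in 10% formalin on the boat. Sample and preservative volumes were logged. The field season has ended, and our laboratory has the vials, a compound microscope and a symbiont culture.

The natural first choice for preserved cells is to score intactness, but that would count intact dead cells as living. We will instead use trypan blue, which Symbiodiniaceae fixed alive in 10% formalin are reported to go on excluding.

Because the evidence is limited, controls come first. Healthy culture, heat-killed culture and known blends will be fixed and handled like the feces, with storage matched where possible. We will use them to adjust staining and homogenization, and report intactness alone only if they do not separate.

Samples will be homogenized for five seconds under fume extraction, sieved at 120 µm and 20 µm, and stained for five minutes at a final 0.16%. Each will receive eight hemocytometer counts with a 20× objective. Shape will identify symbionts, and color will classify them as alive (golden-brown) or dead (blue) at fixation.

Each fish will contribute one value, brown/(brown + blue). Samples lacking cells will have no fraction but will enter density averages as zeros. We will infer neither ability to divide nor gut survival, since fully digested cells go uncounted.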